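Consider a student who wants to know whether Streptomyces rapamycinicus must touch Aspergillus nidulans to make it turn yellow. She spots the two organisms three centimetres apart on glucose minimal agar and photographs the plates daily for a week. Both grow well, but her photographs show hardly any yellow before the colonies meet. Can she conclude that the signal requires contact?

Induced pigment shows clearly in thin mycelium and barely at all in dense mycelium, possibly because each cell gets too little inducer. Even minimal agar gives dense growth, so she cannot conclude that yet. She should pour agar with no added carbon or nitrogen, cut two wells, fill each with one partner's nutrient agar, and inoculate those plugs. The fungus then spreads thinly, and she can watch for yellow facing the bacterium before they meet. This advantage is known only qualitatively, so she should run both designs, with fungus-only controls.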